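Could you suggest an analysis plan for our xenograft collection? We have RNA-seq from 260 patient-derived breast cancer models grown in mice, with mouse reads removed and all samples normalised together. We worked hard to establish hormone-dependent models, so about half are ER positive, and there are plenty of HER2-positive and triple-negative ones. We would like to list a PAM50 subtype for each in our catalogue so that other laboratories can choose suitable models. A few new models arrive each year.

Most people would start by drawing a random subset that is 60% ER positive, subtracting its gene medians and accepting the nearest centroids. That leaves part of your catalogue to chance. Many tumours sit almost midway between two subtypes, and even large subsets vary enough to swap about 5% of calls in patient material. A second round of centring can bring that close to 1%.

1. Review the collection's receptor mix. Engraftment favours aggressive tumours, so yours may be less representative than it looks.
2. Draw 100 models, 60 of them ER positive, and subtract their median log2 value for each gene from every model. Label all 260 by highest Spearman correlation with the centroids. If a major subtype such as Luminal A is missing, do not build a reference from this collection.
3. Go back to the uncentred log2 data and average each gene within each label. Use all the models, since this is what loosens the dependence on your initial draw.
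4. Give every subtype one equal share. With four classes, each gene's reference is (Luminal A mean + Luminal B mean + HER2-enriched mean + Basal-like mean) / 4. This prevents whichever subtype engrafts best from dominating. Include Normal-like and divide by five only if it is consistently well populated.
5. Subtract the result from the uncentred data and assign the centroids again.
6. Run the entire procedure from about ten different draws and count matching calls between each pair. List models as borderline if they keep changing or have two similar top correlations.

That last check matters because the expected gain comes from patient tumours and is uncertain in xenografts. It tests repeatability only, so keep the receptor results alongside each label.

Store the reference for new arrivals, and quantify and normalise them exactly as you did the existing models.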